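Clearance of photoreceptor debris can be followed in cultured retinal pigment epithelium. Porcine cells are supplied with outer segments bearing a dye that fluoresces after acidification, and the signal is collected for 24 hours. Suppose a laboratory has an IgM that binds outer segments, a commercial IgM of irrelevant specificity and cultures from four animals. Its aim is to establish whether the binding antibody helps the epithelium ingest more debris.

This experiment needs a third condition, containing cells, outer segments and antibody buffer alone. An irrelevant IgM is not guaranteed to be inert. If it reduced ingestion by a fifth, an ineffective antibody would appear 1.25 times as active by comparison.

Run all three conditions on each plate in matched, preservative-free buffer, with equal antibody doses. Subtract background and integrate the signal over time. For each animal, calculate three ratios: binding IgM over buffer measures stimulation, irrelevant IgM over buffer measures the control's own effect, and binding over irrelevant IgM addresses specificity. Obtain confidence intervals from the log ratios across animals, convert them back and report all three.

Conclude that ingestion increases only when the first interval lies wholly above 1. The increase is specific when the third does also. The third alone cannot establish stimulation.

Evidence for suppression is limited to microglia ingesting myelin, and it may not extend to retinal cells or this cargo. The second ratio checks this directly. If it departs from 1, try another nonbinding IgM.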